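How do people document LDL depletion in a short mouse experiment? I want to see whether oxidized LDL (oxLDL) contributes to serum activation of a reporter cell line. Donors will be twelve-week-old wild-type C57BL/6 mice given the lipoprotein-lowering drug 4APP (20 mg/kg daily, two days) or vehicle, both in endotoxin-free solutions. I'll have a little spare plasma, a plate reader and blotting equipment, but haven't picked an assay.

People will warn you about injecting endotoxin, but your solutions already cover that. Think instead about the gap between what you lower and what you think is active, which is a modified version of it. Fewer particles, each more heavily modified, can deliver the same dose.

That appears to happen with your protocol, although evidence is sparse and the explanation is unknown. LDL drops by half, while what's left becomes nearly twice as oxidized. A cholesterol kit would announce depletion, your reporter could respond as usual, and you'd wrongly cross oxLDL off the list.

What you have to document is oxLDL per volume of plasma. Put the spare sample into EDTA and antioxidants immediately. Dot equal volumes beside native and oxidized LDL standards, and probe duplicate membranes with E06, for oxidized phospholipids, and anti-apoB, for particles. Don't use apoB as a loading correction, because that gives oxidation per particle. Look for an E06 decrease bigger than blot noise and the differences among vehicle mice. If it isn't there, cut oxidation too by using donors without the oxidase Nox2, comparing 4APP with vehicle within that strain.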